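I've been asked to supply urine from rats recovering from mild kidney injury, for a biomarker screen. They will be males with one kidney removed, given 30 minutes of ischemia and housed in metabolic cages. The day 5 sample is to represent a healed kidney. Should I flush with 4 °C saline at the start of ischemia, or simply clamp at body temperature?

Flushing sounds gentler, but it makes two changes: it lowers the temperature and it takes away the native fluid. A protective step can cost more than it saves if the replacement is a poor home for energy-starved cells. In this case blood would give way to unbuffered salt, which probably promotes swelling. My "healed" urine might come from still-necrotic kidneys, and we would discard good markers for failing to normalize.

I'll simply clamp. Half an hour warm is a mild insult, with creatinine falling by day 3 and necrosis resolving around day 5, whereas cold saline can raise the peak and prolong the damage. If washout becomes necessary, I'll use preservation solution at 4 °C. Since not every lab finds this, I'll first run a few rats each way and check day 5 histology.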